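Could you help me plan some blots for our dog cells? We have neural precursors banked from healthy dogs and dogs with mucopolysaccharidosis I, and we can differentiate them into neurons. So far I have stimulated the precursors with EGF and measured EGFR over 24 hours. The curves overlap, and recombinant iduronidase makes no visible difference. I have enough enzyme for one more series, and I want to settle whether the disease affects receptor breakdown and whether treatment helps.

Spend the enzyme on differentiated neurons, and measure a second receptor. Receptor loss requires uptake, sorting, delivery and digestion, and storage disease can disrupt that journey for one cargo while sparing EGFR. Precursors may show no defect at all, so repeating your current experiment could miss both the problem and its rescue.

1. Prepare healthy, affected and enzyme-treated affected neurons. Run precursors alongside to assess stage dependence.
2. Pair EGFR with the coxsackievirus and adenovirus receptor (CAR), whose uptake depends on lipid rafts, actin and dynamin. Confirm that your antibodies detect both dog proteins in neurons.
3. In separate wells, bind EGF or the CAR ligand, recombinant canine adenovirus type 2 fiber knob protein, at 200 ng/mL for 15 minutes at 4°C.
4. Change to ligand-free medium at 37°C to synchronize uptake.
5. Harvest at 0, 0.5, 4 and 24 hours for EGFR, and at 0, 0.5 and 2 hours for CAR. These are progenitor conditions, so adjust them until healthy neurons show clear loss before committing your enzyme.
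6. Immunoblot and calculate percent remaining as 100 × (receptor/actin at time t) ÷ (receptor/actin at baseline). Compare the three groups separately for each receptor, using independent cultures.
7. Stain each receptor with LAMP1 to check lysosomal delivery, starting around 30 minutes. Consider surface labeling and a lysosomal inhibitor control, since total-protein blots cannot separate failed uptake from failed digestion.
8. Blot LC3-II as a separate readout of the enzyme response.

If affected neurons clear EGFR but retain CAR, report a cargo-selective endolysosomal defect. If iduronidase restores CAR loss, you have a benefit that EGFR could not reveal. If both receptors behave normally, limit your conclusion to those two.

Support for this pattern comes from limited work in human mucopolysaccharidosis VII cells, and entry route is an unproven explanation. Your comparison will show whether the pattern extends to these dogs.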